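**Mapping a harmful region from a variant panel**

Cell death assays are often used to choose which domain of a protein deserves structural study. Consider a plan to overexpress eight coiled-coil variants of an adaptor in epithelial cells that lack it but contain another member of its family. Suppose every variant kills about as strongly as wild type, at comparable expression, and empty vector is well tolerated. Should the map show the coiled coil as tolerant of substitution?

A domain map inherits the errors of its individual calls, and none of these variants can be called benign against a toxic control. In HeLa cells, wild-type JIP3 causes apoptosis that depends on its paralog JIP4, masking a harmful variant. Other adaptor families may or may not behave this way, so the dependence must be tested.

Verify the paralog by immunoblot, then assay vector, wild type and each variant after control or paralog siRNA. For viability and caspase-3/7 activity, calculate:

Relative signal = construct signal ÷ vector signal under the same siRNA.

Confirm depletion and matched construct expression across conditions. A variant that still kills when wild type has been rescued is a candidate toxic gain of function. Confirm it with a second siRNA and retain knockdown for the panel. Also test two lower plasmid doses, which are usable if they separate equally expressed constructs, though not established as equivalent to knockdown.

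If all constructs respond together, or depletion harms vector cells, use inducible or endogenous expression. Until then, mark the coiled coil as unresolved.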